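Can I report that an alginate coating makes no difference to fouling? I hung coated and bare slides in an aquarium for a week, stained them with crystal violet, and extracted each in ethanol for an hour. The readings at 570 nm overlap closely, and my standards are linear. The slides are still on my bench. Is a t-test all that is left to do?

Go back to those slides first. A coating can change the film that grows on it, and with it the amount of stain that ethanol fails to remove. Equal extracts can thus come from unequally stained slides. Linear standards only validate your measurement of the dye that dissolved.

Put each drained slide, coated or bare, into 10% (v/v) acetic acid for an hour. Use your original extraction volume and cover the stained area. Measure at 570 nm with the acid as reference. Should any slide remain violet, extract them all again until the signal is near blank.

Also process coated and bare slides kept in sterile water, because alginate itself binds crystal violet. Subtract those blanks, then calculate dye mass = corrected absorbance × dilution factor × volume / slope, using a separate standard curve for each solvent.

Report both fractions and a confidence interval for the difference in totals. Claim unchanged staining only if it excludes meaningful effects. I can't predict whether your coating affects recovery, but comparing ethanol mass divided by total mass between groups will tell you.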